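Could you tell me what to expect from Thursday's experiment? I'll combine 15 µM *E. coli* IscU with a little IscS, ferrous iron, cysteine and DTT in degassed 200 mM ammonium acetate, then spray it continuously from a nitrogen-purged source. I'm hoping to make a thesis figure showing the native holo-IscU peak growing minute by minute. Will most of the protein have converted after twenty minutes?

Expect little or sluggish conversion, even with good proteins, because ammonium acetate inhibits IscS-driven assembly on IscU.

Before Thursday, run matched anaerobic reactions at pH 8.0 in ammonium acetate, ammonium formate and Tris/NaCl, watching 456 nm for about 25 minutes. The first replacement to try is 200 mM ammonium formate. It allows assembly, although cluster absorbance falls short of a typical Tris/NaCl recipe.

Stay with acetate only if it keeps pace with Tris. Spray in formate if it clearly outperforms acetate. If they trail equally, assemble in Tris/NaCl and exchange timed portions into acetate.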